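# Reading Plk1 inhibition from co-immunoprecipitation

## Partners can decline without being displaced

When binding depends on phosphorylation, an inhibitor can reduce co-precipitation without blocking the bait, the protein you pull down. In mitotically arrested HeLa cells, the Plk1 polo-box inhibitor Allopole (20 μM for two hours) lowers recovery of phosphorylated BubR1, Bub1 and Cdc25C by roughly a third to over half, even from a Plk1 bait that resists the compound. This happens despite nocodazole arrest and phosphatase inhibition with okadaic acid. Reading all such loss as direct blockade therefore risks overstating inhibition.

## Why priming by Cdk1 is no guarantee

The polo-box domain binds docking sites that a kinase has first phosphorylated, or primed. BubR1 and Bub1 look like independent readouts because Cdk1 primes them. However, Plk1 helps activate Cdk1, and the cell's own Plk1 remains drug-sensitive when you add a resistant copy.

One possible reason for the loss is that inhibiting this Plk1 lowers Cdk1 activity and erodes priming. Alternatively, the partners may lose phosphates that Plk1 itself adds. Either way, constant total protein in the input lysate would not show that the binding form survives.

## Check your partner on resistant bait

Results differ between labs, so check this in your own system. Compare compound with vehicle side by side, using a bait verified to bind phosphopeptide and resist your compound, such as Plk1 F559D for Allopole. Reproducible loss of partner per unit of bait indicates an indirect or off-target effect.

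## Try PBIP1, but watch its priming

If your partner drops, the first alternative to try is phosphorylated PBIP1/CENP-U, which Plk1 primes itself. With the same Allopole treatment, its recovery falls sharply on wild-type bait and holds steady on resistant bait.

It isn't established as a readout of direct blockade, however. Allopole is a prodrug whose active form, Allopole-A, also inhibits Plk1 kinase activity in vitro, so PBIP1 could leave wild-type bait through lost priming. Resistant bait could hide this by continuing to prime it.

## When to trust a lost band

The effect isn't established for other inhibitors, doses or cell lines, which does not make them safe. Lost priming is not a concern for phosphorylation-independent partners such as β-catenin, whose binding Allopole leaves unchanged. Ordinary co-immunoprecipitation is also fine for asking simply whether treatment reduces an association.

By default, report loss of a phosphorylated partner as reduced association, and base claims of direct blockade on a binding assay with purified polo-box domain, phosphopeptide and the compound's active form.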